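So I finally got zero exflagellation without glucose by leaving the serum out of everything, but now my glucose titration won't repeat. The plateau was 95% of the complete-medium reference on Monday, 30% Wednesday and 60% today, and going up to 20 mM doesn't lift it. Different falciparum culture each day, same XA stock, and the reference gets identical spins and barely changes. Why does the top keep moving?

Most likely, removing serum made something besides glucose limiting, and cultures differ in how well they cope. Your complete-medium reference would hide that.

- First, add 0.1% human serum (10 µL per 10 mL) to all washes and activation media. This should steady the plateau and keep your zero, since it adds only about 5 µM glucose and half-maximal exflagellation needs roughly 100 µM. The helpful component is unknown and serum pools may differ, so titrate yours if needed. Failing that, try 0.5% Albumax or 10% dialysed human serum throughout.
- Drifting pH comes next, because it strongly affects activation. Use fresh medium with 25 mM HEPES, matched to the reference pH.
- Variable starvation time could cause damage that glucose cannot reverse, so keep washes brief and at 37°C, and fix the time from first wash to activation.

Split one culture at 10 mM glucose into your current medium, pH-matched medium and medium with 0.1% serum, plus an aliquot washed with glucose throughout. Repeat whichever rescues across three cultures, confirming that glucose-free controls remain at zero.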